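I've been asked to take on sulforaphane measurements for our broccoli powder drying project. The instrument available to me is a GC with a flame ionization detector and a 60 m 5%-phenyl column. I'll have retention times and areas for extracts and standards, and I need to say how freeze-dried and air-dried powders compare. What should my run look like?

Normally I'd ramp straight to 280 °C, but oven heat breaks sulforaphane down to 3-butenyl isothiocyanate on its way through the column. Part of the peak ends up as a broad, earlier hump. Turning down the inlet wouldn't save it.

The effect is known from standards on one GC-MS. Since it happens before detection, I should expect it with flame ionization too, although I can't say how large it will be on this column. Without spectra, I could easily mistake the hump for baseline drift.

So I need to stop the oven at 150 °C. I'll start at 70 °C, rise at 10 °C/min, and wait there at 150 °C for 60 minutes. A standard will tell me whether to wait longer before baking out. I'll put the inlet at 225 °C with a 20:1 split, since going splitless at that temperature costs about a fifth of the compound.

Each injection will take over an hour. I'll book overnight time and run both powders and all calibrants with the hold.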